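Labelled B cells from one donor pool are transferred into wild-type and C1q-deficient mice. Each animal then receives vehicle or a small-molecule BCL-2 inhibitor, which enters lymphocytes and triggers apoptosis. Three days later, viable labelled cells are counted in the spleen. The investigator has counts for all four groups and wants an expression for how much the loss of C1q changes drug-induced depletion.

Let N be the number of cells transferred and r the fraction recoverable without treatment in a given genotype. Expected vehicle recovery is V = Nr. If the drug removes a fraction d, expected treated recovery is T = Nr(1 − d). Dividing cancels both the input and any strain difference in baseline recovery, giving d = 1 − T/V.

Next consider what determines d. For an agent that must first form complexes with host IgG, d depends on the recipient's antibodies as well as its effectors. A knockout could change both, and the strains would need a common IgG supply before the gap could be attributed. This inhibitor, however, acts inside the cell without any antibody. No IgG term enters d, so the four existing groups are sufficient.

Calculate 1 − T/V for each treated mouse, using the vehicle mean of its own genotype. Subtract mean knockout depletion from mean wild-type depletion, and obtain a confidence interval by resampling mice within all four groups. That difference estimates the effect of host C1q deficiency at this dose and time.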